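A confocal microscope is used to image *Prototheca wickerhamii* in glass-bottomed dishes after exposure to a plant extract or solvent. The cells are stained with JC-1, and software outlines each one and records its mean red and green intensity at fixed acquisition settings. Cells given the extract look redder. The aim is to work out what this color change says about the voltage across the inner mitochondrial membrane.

JC-1 color reports the state of the dye: monomers emit green, and aggregates emit red. Voltage enters indirectly, by concentrating dye in mitochondria, but uptake, efflux and aggregation conditions can also affect color.

Each measured intensity is dye signal plus background. Estimate background from unstained cells, including extract-treated ones, and form

R = (red − red background)/(green − green background).

Because R also depends on staining and optics, compare identically handled dishes within each replicate:

F = R(treatment)/R(solvent).

Either more red or less green raises F, so examine both channels.

Getting from F > 1 to hyperpolarization requires a further premise, that R follows voltage and increases with it. That premise predicts F < 1 for the uncoupler CCCP. Yet in *P. wickerhamii*, CCCP can give F > 1. This unexplained behavior rests on sparse cytometry evidence, so test the prediction under your microscope by staining CCCP dishes in parallel, preferably at several concentrations.

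The decisive rule follows. If CCCP gives F clearly below 1, the premise provisionally survives. If it gives F near or above 1, or was omitted, redder cells indicate at most a possible mitochondrial perturbation of unknown direction. Failure of the premise does not prove an inverse relationship, since R might not depend on voltage at all.

The remaining checks address what color leaves open. Permeabilization could alter staining, so run propidium iodide at the matching dose and time. Run DCFH-DA on a separate aliquot, since increased oxidation would make mitochondrial involvement more credible. Injury can occur with F near 1, so add electron microscopy where available. None of these measures voltage, and a directional claim therefore needs a second potential probe with its own successful uncoupler control.

Finally, report the extract's F beside that of CCCP. Without CCCP, disclose the missing validation and the dye's paradoxical behavior in this species.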